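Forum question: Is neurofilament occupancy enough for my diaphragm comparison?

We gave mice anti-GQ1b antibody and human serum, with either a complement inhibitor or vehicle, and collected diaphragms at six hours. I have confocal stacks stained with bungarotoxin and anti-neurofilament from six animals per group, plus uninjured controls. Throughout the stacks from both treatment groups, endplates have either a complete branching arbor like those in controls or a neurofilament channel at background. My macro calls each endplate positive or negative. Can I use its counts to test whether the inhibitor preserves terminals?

Best answer: Yes, count positive endplates as you planned.

Occupancy becomes misleading when damaged neurofilament breaks into pieces that stay over the endplate and still stain, as can happen six hours after anti-GM1 and complement. A macro then calls injured terminals preserved, and you have to score branch continuity by eye. You describe either a complete arbor or background in both groups, so there are no leftover pieces to miscount. In your tissue, a positive endplate is one with a normal arbor.

1. Code the files so that whoever runs the analysis does not know the treatments, and check that acquisition settings match.
2. Select at least 100 endplates per mouse with only the bungarotoxin channel showing. This keeps empty endplates from being overlooked.
3. Outline each endplate from its bungarotoxin signal, and measure neurofilament within that outline across the planes containing the junction.
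4. Set one rule for positivity using background and uninjured tissue, then apply it to every file. Uninjured endplates should be overwhelmingly positive.
5. For each mouse, calculate percentage occupied = 100 × positive endplates / all selected endplates. You can report background-subtracted intensity alongside it.
6. Compare inhibitor with vehicle using one value per mouse, giving six replicates per group. Plot the individual animals and report the difference with its confidence interval.
7. Confirm that antibody deposition is similar in the two groups, so that unequal binding is not mistaken for protection. Compare occupancy with C3c and membrane attack complex staining, and with breathing measurements if you have them.

Higher occupancy with the inhibitor would support preservation of terminal neurofilament at six hours, although it would not tell you about long-term innervation. If you later change the antibody, strain, dose or collection time, look at some pilot tissue before reusing the macro. For these images, go ahead.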